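Repression models are meant to predict how far an engineered promoter can be turned down. Many assume that ample repressor leaves only background. Yet T7 promoters in E. coli keep firing, more so with more polymerase, possibly because it slips in after DNA replication before the repressor returns.

I also read about plant cells carrying an inducible gene for making the hormone auxin. Without inducer, they can already express enough to promote growth into callus tissue. Taking them as the baseline then hides the gene's benefit.

In both, something turned down gets counted as absent. Now for my own job.

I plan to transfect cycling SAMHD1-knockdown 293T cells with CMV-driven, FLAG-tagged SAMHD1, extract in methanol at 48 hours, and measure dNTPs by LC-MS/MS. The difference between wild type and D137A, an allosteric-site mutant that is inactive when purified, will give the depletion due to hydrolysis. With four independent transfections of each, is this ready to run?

My subtraction also needs a true zero, and a weakened activity can add up when its source is plentiful. D137A is my repressed promoter, overexpression my extra polymerase. As with the uninduced plant cells, an active baseline would make me underestimate the effect, although the mechanisms differ.

D137A can indeed lower dNTPs in these cells, landing between empty vector and wild type. The reason is untested and labs' results are mixed, so I need to place it myself. I'll add empty vector and make the catalytic-site mutant D207N my null, matching expression by blot. For each dNTP, I'll calculate (vector − mutant)/(vector − wild type). I'll allow for an intermediate value from D137A, and confirm that D207N is near zero before subtracting anything.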